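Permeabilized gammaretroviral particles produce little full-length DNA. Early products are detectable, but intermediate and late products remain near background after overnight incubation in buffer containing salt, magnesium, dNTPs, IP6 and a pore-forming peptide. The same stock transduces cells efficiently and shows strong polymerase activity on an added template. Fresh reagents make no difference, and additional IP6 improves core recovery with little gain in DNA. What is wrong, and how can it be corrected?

Most likely, the buffer is missing ribonucleotides. Permeabilized murine leukemia virus (MLV) can need millimolar rNTPs as well as IP6 to make long DNA, even when cores are stable. Good transduction shows that the particles are competent, and the IP6 result argues against core loss as the main limit. An added template needs no rNTPs and tests neither strand transfer nor sustained copying of the genome.

1. Add 6.7 mM neutralized ATP, with 3.3 mM MgCl₂ and no extra magnesium to offset chelation at first. CTP also works, but GTP and UTP do not. Return IP6 to 40 µM, since above about 160 µM it inhibits synthesis. The rNTP requirement is unexplained and may vary with buffer and virus, so compare with and without ATP.
2. If yield stays low, check the magnesium to dNTP balance. MLV RT needs more dNTP than HIV RT, and limiting magnesium favors longer DNA. Cross 0.2, 1 and 2 mM of each dNTP with magnesium at roughly half, equal to and 2 mM above total nucleotide. Separately test 2 mM DTT and 0.5 mM spermidine, and try potassium acetate or glutamate at 50 to 150 mM as the salt.
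3. Permeabilization may be incomplete, with the early signal representing DNA already in the particles. Compare against a reaction without dNTPs. If they match, titrate the peptide or substitute 0.015 to 0.03% Triton X-100.

Measure strong-stop, first-transfer and late products at two hours and overnight, with an RT inhibitor control, and judge by late yield and the late to early ratio. If nothing helps, try 10 to 30% cytosolic extract against its matched buffer.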